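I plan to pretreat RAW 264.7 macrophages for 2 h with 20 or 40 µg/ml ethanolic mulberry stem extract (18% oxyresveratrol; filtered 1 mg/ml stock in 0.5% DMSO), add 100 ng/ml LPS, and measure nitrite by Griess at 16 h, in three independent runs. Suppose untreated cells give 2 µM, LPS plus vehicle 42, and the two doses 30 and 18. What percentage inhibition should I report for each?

I'll start with the amounts. At 18%, the doses supply 3.6 and 7.2 µg/ml oxyresveratrol, roughly 15 and 30 µM, assuming little is lost on the filter. DMSO ends up at only 0.01–0.02%.

Could the polyphenol consume nitrite once the Griess reagent acidifies the sample? Their concentrations are comparable, so I can't dismiss that on quantity alone. However, typical reagent supplies tens of millimolar sulfanilamide, roughly a thousandfold excess, and millimolar coupling agent. The extract would have to outcompete these enough to remove 12–24 µM of signal, which seems unlikely. Nitrite standards spiked with extract would confirm this cheaply. Readings of 18–42 µM also sit within the usual linear range.

Could I simply be seeing fewer living cells? That would require losing roughly 30% and 60% of them, which I wouldn't expect from this much oxyresveratrol over 18 hours. The remaining extract is less well defined, so I'd measure viability in parallel before calling the effect anti-inflammatory.

Subtracting the untreated baseline leaves an LPS response of 40 µM. I'd therefore report 30% inhibition of LPS-induced nitrite accumulation at 20 µg/ml, from (42 − 30)/40, and 60% at 40 µg/ml, from (42 − 18)/40.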